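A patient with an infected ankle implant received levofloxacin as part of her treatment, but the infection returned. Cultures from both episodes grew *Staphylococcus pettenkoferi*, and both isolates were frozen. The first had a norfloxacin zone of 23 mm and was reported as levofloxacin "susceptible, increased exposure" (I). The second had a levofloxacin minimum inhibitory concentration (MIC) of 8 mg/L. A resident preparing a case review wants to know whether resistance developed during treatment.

Norfloxacin zones in *S. pettenkoferi* are normally about 36 mm, wide enough that levofloxacin-resistant isolates can lose over 10 mm and still pass the 17 mm screen.

**1. Do the existing reports show that resistance was acquired?**

They do not. The first category was inferred from a zone about 13 mm below normal, so resistance may have been present from the start. The evidence on such zones is slim, however, and the diameter alone cannot prove it.

**2. What should the resident request?**

She should have both isolates revived and their levofloxacin MICs measured together by broth microdilution. EUCAST version 15 defines resistance as above 1 mg/L. A result contradicting the original screen needs confirmation, for example by gradient strip, and gyrA and parC sequencing can support it.

**3. How would the answer change her review?**

Confirmed resistance in the first isolate means that it predated treatment. An initial MIC clearly within the I range is consistent with later emergence, provided both isolates are the same strain. If retesting is impossible, she should describe the initial susceptibility as not determined.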